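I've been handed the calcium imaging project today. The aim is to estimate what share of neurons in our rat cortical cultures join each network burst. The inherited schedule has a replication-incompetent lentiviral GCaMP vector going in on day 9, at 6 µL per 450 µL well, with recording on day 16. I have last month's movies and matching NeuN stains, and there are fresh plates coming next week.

I can only record neurons that express the sensor, so coverage comes first. By day 9 they'll have laid down hyaluronan-rich matrix, which seems to obstruct the vector. Following the old schedule with vector alone would leave usable neurons dark.

I'll therefore add bovine testicular hyaluronidase, dissolved that day in complete medium at 90 U/mL. Each well gets 294 µL of its own conditioned medium, 150 µL of warm stock and then 6 µL of vector, making 30 U/mL. I mustn't feed for at least 48 hours. I won't go higher either, since around 100 U/mL can damage cultures.

My worry is that hyaluronan influences synapses, and bursting is my readout. There isn't much evidence to lean on, so I'll try 0, 10 and 30 U/mL in sister wells. I'll compare burst rates, sensor-positive fractions of NeuN cells, and propidium iodide/Hoechst death counts on days 12 and 16. Survival should hold. If bursting changes, I'll reduce or drop the enzyme. Whichever dose I choose, every group gets it.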